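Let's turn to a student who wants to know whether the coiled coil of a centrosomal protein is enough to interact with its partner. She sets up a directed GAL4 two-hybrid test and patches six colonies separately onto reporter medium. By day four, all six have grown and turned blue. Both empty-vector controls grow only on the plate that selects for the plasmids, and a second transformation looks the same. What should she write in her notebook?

She should write that the coiled coil interacts in this assay. Remember when six colonies can mislead us. Some real partners activate the reporters in only a fifth to a twentieth of co-transformants, so a blank or mostly blank plate calls for scoring 50–100 colonies one by one. But every colony she picked responded, on both occasions, and her controls were clean. She has no negative result that sparse sampling could explain. Her six colonies are sufficient, and she can record the positive and carry on with her project.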